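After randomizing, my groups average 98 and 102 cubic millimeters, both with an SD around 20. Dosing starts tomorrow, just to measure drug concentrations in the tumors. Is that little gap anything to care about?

No, that gap is nothing to worry about, so keep the groups and start dosing tomorrow. Four cubic millimeters is a fifth of your SD and within caliper error, and it won't meaningfully affect tumor drug concentrations.

Collection will matter much more:

1. Record actual dosing and harvest times, staggering doses so each mouse is collected at its intended interval.
2. Take plasma at the same time, so you can calculate tumor to plasma ratios.
3. Blot, weigh and snap freeze each tumor promptly, and save some untreated tumor as blank matrix for the standard curve.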